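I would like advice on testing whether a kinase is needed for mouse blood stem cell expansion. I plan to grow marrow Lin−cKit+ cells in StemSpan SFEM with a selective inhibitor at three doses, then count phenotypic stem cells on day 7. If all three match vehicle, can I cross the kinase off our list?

Crossing it off then could discard a real target. APEX1 redox inhibitors appear inactive in SFEM even at raised doses, yet roughly halve mouse stem cell yield in polyvinyl alcohol (PVA) medium. Whether that extends to your kinase is unknown, so follow a negative result with a small comparison. Split each mouse's cells between drug and vehicle in both media, and divide treated by vehicle absolute stem cell counts. If PVA reveals a loss at a minimally toxic dose, keep the kinase and confirm with another inhibitor. If neither medium does, lower its priority.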